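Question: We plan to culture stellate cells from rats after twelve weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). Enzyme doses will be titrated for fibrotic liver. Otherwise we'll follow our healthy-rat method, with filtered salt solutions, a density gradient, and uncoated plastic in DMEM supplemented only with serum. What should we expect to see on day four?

Best answer: Most people would worry about underdigesting scarred tissue, but your titration covers that. What remains untested is the assumption that a sick donor's organ is as clean as a healthy one's. Microbes that arrive inside a specimen bypass every filter and hood.

In mice, CDAHFD preparations can be contaminated time after time under handling that keeps chow preparations clean, probably because bacteria cross from gut to liver. For rats this is only a suspicion, but day four could bring cloudy wells that you would wrongly blame on technique. Don't count on droplet-poor cells either, as the mouse livers yield fragile, droplet-laden, green-autofluorescent cells that seem to be stellate.

Pilot one diet rat beside a chow rat and a buffer-only well, inspecting daily. Growth confined to the diet preparation would implicate the tissue, which you can check by liver 16S qPCR. In that case, borrow the mouse regimen: 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in all buffers from digestion onward, with antibiotics in the medium too, for both groups.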